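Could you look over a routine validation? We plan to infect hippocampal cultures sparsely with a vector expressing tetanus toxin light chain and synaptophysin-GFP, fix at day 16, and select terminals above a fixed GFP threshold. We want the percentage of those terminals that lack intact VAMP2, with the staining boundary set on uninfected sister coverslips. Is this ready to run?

Your threshold discards candidates unexamined, and such rules tend to lose the weakest real cases. In bacterial surveys, an abundance cutoff tuned on common species erases rare ones in this way. Here, toxin can cleave VAMP2 at expression levels too low for GFP to show, so you may well miss silenced terminals. If dark neighbors were your active controls, that would shrink the contrast, and you would need reporter-only sister cultures.

However, missed terminals enter neither your numerator nor your denominator, and your staining boundary comes from cultures without toxin. However many there are, your percentage stays the same. Run it as planned, and report the result as the share of GFP-positive terminals lacking intact VAMP2.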